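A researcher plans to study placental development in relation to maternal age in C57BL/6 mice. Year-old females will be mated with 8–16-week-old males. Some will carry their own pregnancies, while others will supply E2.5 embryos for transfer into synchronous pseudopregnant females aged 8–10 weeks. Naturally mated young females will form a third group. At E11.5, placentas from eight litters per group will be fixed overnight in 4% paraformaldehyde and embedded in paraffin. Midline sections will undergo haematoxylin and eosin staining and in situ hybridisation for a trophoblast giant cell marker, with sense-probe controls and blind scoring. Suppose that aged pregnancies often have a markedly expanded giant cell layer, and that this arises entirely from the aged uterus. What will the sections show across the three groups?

If the defect arises entirely in the aged uterus, it should follow the mother carrying the pregnancy. At E2.5, embryos are still in the oviduct and have not formed giant cells, so transfer removes them before the relevant exposure.

Flushing, medium, cooling, pipetting and recipient anaesthesia affect only the transfer group and could disturb development. To obscure the rescue, however, they would have to cause marked giant cell expansion themselves. Brief handling and synchronous transfer normally yield well-organised placentas, with perhaps some embryo loss or slight delay. Young-to-young transfers would matter mainly for interpreting subtle residual differences.

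Fixation and paraffin processing shrink tissue, but similarly across groups, and cannot create extra giant cells. Nonspecific probe or detection signal in decidua could widen the apparent layer, but the sense controls and the distinctive large nuclei on haematoxylin and eosin guard against that.

Many placentas carried by aged females should therefore show a thickened giant cell layer and a broader marker-positive zone, with variation among conceptuses. Placentas from aged females' embryos carried by young recipients should show a thin, essentially normal layer, resembling those from naturally mated young females.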